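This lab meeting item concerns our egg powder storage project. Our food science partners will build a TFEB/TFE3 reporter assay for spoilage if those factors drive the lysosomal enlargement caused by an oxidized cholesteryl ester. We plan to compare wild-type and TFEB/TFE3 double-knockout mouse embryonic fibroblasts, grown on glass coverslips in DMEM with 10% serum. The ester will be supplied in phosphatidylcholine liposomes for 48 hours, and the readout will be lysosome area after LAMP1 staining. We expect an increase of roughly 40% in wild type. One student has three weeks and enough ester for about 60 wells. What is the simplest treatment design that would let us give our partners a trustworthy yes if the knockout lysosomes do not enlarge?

We would naturally compare ester liposomes with matched ester-free liposomes in both lines. That accounts for the phosphatidylcholine and serum, but we need to ask what else could leave the knockout unchanged.

Could its lysosomes be unable to enlarge, or already swollen? TFEB and TFE3 help maintain the compartment, so either is plausible. Untreated wells would reveal a shifted baseline or a carrier effect, but only another stimulus would show room to swell. A brief apilimod treatment suits us because its early swelling mainly reflects impaired membrane recycling.

Could the ester simply fail to arrive? These factors also influence endocytosis, although labs disagree on whether the knockouts take up less. Apilimod would not test uptake, so we need a delivery measurement. LAMP1 is itself their target, so dimmer staining could masquerade as smaller lysosomes. We can limit that by measuring individual vesicle outlines rather than total area above a fixed brightness.

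Could the lines differ for unrelated reasons? Yes, and restoring a factor would test that, but building and validating a rescue is unlikely to fit our three weeks. Checking delivery and swelling covers the likeliest ways such differences would fool us.

So let's give both lines medium alone, empty liposomes, ester liposomes, or empty liposomes with apilimod for the last two hours. Two lines × four treatments × duplicate wells × three independent runs gives 48 wells, comfortably within our ester supply. Alongside apilimod, our second precaution is a trace of nonexchangeable fluorescent lipid in the liposomes to measure lysosomal delivery.

We say yes if wild type enlarges, the ester effect is clearly smaller in the knockout when compared directly across runs, and the knockout both receives comparable lipid and swells with apilimod. If either check fails, we report it as inconclusive. We expect the swelling control to work, are less sure about delivery, and could be reasonably confident of dependence in these lines if both pass.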